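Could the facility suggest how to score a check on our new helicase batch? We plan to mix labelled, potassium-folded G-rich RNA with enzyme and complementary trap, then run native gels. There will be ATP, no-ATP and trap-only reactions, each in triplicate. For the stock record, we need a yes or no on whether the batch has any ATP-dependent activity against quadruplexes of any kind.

The usual concern is that the trap opens the RNA unaided, but your trap-only reactions cover that. A subtler issue is that different starting structures converge on one readout, which inflates any estimate assigned to just one of them. Total HIV structural protein in culture fluid can likewise overstate particle release, probably because soluble protein is counted too. In your assay, intermolecular quadruplexes might provide all the duplex while the intramolecular form remains folded.

That would mislead you only if you attributed the product to a particular fold. Your record asks about quadruplexes of any kind, and opening either form earns a yes.

Go ahead and score duplex as a fraction of the labelled RNA. Pass the batch if the ATP reactions reproducibly exceed both controls.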